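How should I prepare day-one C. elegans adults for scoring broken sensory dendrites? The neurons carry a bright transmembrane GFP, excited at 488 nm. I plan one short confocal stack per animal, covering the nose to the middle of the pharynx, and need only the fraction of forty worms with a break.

Best answer: Bleaching hardly matters with one short stack each.

A firmly attached label does invite a thought about rougher preparation, because detection may need only one durable piece of a specimen. Collagen IV, for instance, remains prominent in mass spectra after collagenase digestion, probably through its resistant ends. In worms, a brief dip in 95°C water generally spares membrane-anchored reporters while nearly abolishing gut autofluorescence at 488 and 561 nm.

Your GFP might well survive that. But the intestine begins behind the pharynx, outside your field, so darkening it cannot reveal another break or change your fraction. Use the ordinary preparation: immobilize live worms in 3 mM levamisole on an agar pad, take your stacks and score them.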